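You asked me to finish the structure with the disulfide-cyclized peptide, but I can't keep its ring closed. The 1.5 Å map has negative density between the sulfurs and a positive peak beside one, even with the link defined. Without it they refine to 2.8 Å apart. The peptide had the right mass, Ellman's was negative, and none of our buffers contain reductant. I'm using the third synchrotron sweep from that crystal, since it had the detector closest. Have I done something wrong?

I doubt you've done anything wrong in the modelling. This looks like the X-rays broke the disulfide, which is among the first things to be damaged, and the third sweep comes after the dose from the other two. Your mass and Ellman's results say the ring was closed beforehand, while the 2.8 Å separation and nearby positive peak fit a bond that has stretched or opened, with one sulfur moving away.

Process the first sweep on its own and refine the same model against it, keeping the same free reflections. I'd expect continuous density and a sulfur separation near 2.05 Å. Then do the second sweep to see the progression. A difference map of the first sweep minus the third should show density lost from the bond and gained at the new sulfur position. Any disulfides in the protein may show the same thing.

If the first sweep is intact, finish the structure with that, even at somewhat lower resolution. If it already shows damage, use only its earliest frames, aiming for about 95% completeness. Avoid merging in the third sweep just for the resolution.

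If every usable subset is partly open, model two conformations of the affected cysteine, with occupancies summing to one and the link applied only to the closed form. Check in the log that the link is actually applied, and describe the open form as radiation damage in the deposition. Don't tighten the restraint to force it shut.

Should we need another crystal, collect first with the detector close and about a tenth of the dose, translating along the crystal if its size allows.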